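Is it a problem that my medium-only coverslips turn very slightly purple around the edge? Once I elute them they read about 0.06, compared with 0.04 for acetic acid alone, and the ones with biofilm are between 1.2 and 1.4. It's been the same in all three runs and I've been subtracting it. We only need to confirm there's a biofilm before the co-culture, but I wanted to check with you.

No, that's not a problem. A faint purple rim is normal, because a little crystal violet catches on the cut edge of a coverslip or dries there as it drains. Your blanks are only 0.02 above acetic acid alone, while your biofilms read at least twenty times the blank, consistently across three runs. That clearly confirms a biofilm.

Keep subtracting the medium-only value, which already includes the acetic acid background, and go ahead with the co-culture.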